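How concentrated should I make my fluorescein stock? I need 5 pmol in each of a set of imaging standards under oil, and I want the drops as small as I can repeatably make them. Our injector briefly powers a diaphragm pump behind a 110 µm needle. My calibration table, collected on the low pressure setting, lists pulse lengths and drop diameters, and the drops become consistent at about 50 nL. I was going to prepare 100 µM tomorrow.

The smallest stable volume in such a table depends on pump pressure: weak drive needs longer pulses to eject reliably, roughly doubling the minimum. Before mixing anything, recalibrate at maximum pressure without a restrictor. Begin at 10 ms, shorten by 1–2 ms until shots turn erratic, and keep the shortest consistent pulse. Then divide 5 pmol by the measured volume, πd³/6. If you reach about 25 nL, you need 200 µM. That volume is only a tentative guide, so confirm it on several fresh drops first.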